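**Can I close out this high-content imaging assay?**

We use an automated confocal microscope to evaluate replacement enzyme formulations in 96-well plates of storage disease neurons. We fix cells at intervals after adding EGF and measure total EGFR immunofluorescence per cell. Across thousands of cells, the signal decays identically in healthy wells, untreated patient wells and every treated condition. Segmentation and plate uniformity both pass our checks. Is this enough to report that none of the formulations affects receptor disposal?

**Best answer**

That report could dismiss a working formulation and call defective cells normal. Imaging thousands of cells makes your EGFR estimate precise, but it leaves other cargo unmeasured. Neurons with lysosomal storage can dispose of EGFR while failing to degrade CAR, the coxsackievirus and adenovirus receptor, which enters through lipid rafts. Enzyme rescue may then be visible only with CAR.

The essential change is to add that second route to your plate.

1. Assign separate EGFR and CAR wells to healthy, untreated patient and treated patient neurons. Use progenitors only as a stage comparison, since they can handle both cargoes normally.
2. Chill to 4°C and apply 200 ng/mL ligand for 15 minutes, using EGF for EGFR and recombinant canine adenovirus type 2 fiber knob for CAR. Start uptake with ligand-free medium at 37°C.
3. Fix EGFR wells at 0, 0.5, 4 and 24 hours and CAR wells at 0, 0.5 and 2 hours. Tune these progenitor-derived settings until healthy neurons lose a clear share of each signal.
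4. Permeabilize and stain for the receptor, LAMP1 and a neuronal marker. Integrate intensity over the whole cell, including neurites, so that redistribution does not look like loss.
5. Subtract background and calculate 100 × (signal per neuron at time t) ÷ (signal per neuron at time zero). Score each formulation separately for each receptor.
6. Examine LAMP1 overlap for lysosomal arrival. Add unpermeabilized wells to assess uptake and a lysosomal inhibitor to confirm that signal loss reflects digestion.

If patient neurons retain only CAR, you have a cargo-selective endolysosomal defect against which to rank formulations. This behavior has limited support, from mucopolysaccharidosis VII, and rafts are not proven to be the reason. Confirm that healthy and untreated wells separate on a pilot plate before rerunning the screen.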